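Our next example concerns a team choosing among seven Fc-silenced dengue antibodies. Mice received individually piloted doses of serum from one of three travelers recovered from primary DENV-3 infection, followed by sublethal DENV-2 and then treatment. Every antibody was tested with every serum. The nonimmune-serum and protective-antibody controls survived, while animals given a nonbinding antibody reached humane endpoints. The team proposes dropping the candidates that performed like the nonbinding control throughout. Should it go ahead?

Think back to when failure in such a model can mislead us. It happens when the enhancing antibodies are a poor stand-in for a patient's, as with immune mouse serum or a single fusion-loop monoclonal. A therapeutic apparently has to compete with whatever already coats the virus, and one that loses to mouse antibodies may still succeed against ours. In that situation, you would retest with human serum before rejecting it.

Here, however, the serum came from travelers. The candidates have already met human antibodies, raised by a first infection with a different serotype, from three separate donors. The doses were piloted, and the controls show both that disease developed and that rescue was possible.

So yes, read the survival curves in the ordinary way. Compare each candidate with the nonbinding control within each donor's group, drop those that consistently offer no benefit, and advance those that protect across donors. No additional serum experiment is needed for this decision. As with any animal screen, benefit to patients remains to be established.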